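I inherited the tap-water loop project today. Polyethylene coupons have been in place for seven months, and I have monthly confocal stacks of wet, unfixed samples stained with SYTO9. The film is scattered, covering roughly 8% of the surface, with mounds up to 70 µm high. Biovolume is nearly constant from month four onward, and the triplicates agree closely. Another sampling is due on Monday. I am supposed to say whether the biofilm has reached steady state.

First I need to slice through the biggest mounds in XZ and YZ, for every month. If only their rims are bright, cells could have multiplied severalfold without adding many fluorescent voxels. Low coverage does not reassure me, since the material sits in those mounds, and triplicates would all share the error.

I also need evidence that does not depend on imaging. Starting Monday, I will halve each coupon and image one half. The other gets about three minutes of sonication in filtered, dechlorinated water, then scraping and rinsing. In the pooled liquid I will measure total and intact cells by flow cytometry, plus intracellular ATP (total minus a 0.1 µm filtrate). Multiplying by pooled volume and dividing by sampled area gives surface densities.

If these rise over the coming samplings while the mounds look hollow, I will report growth and call biovolume a lower bound. Dark centers might also be cavities or lost light, so I will try longer staining on a mature spare. For now, steady state is unproven.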